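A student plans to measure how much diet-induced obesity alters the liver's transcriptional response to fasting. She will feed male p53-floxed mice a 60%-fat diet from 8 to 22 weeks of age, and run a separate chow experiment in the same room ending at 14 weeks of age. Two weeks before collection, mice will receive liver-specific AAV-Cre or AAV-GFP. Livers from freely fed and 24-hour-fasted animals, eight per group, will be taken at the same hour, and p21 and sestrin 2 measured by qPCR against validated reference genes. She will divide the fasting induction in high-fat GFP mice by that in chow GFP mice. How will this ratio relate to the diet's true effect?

The two cohorts differ by eight weeks of age as well as by diet, so it is worth comparing the likely sizes of those effects. At 14 and 22 weeks, mice are both mature young adults, and the age-related rise in liver p21 mainly comes many months later. I would roughly expect those eight weeks to shift fasting induction by no more than a few tens of percent, whereas fasting can raise p21 severalfold to more than tenfold. Age would have to halve or double the induction to imitate a twofold diet effect, which is unlikely. Running separate cohorts adds some uncertainty, but each has its own fed baseline, with the same room, collection hour and interval after AAV.

I also checked whether the fast exhausts anything in just one group. As rough figures, a chow mouse weighs 28 g with 2 to 3 g of fat, while a high-fat mouse weighs 45 g with 15 g or more. Each uses about 10 kcal a day, equivalent to a little over 1 g of fat. Liver glycogen supplies under 0.5 kcal and will be largely gone in both. The lean mouse therefore spends perhaps half its fat and the obese mouse under a tenth. That could blunt the obese response considerably, but it is part of the effect she wants to measure.

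Finally, obesity may raise fed p21, which would reduce fold induction even if fasted levels were similar. That affects how she describes the result, so she should show fed and fasted values alongside the ratio.

Her ratio should be a reasonable estimate of the diet's true effect on the fold induction of these two genes after a 24-hour fast, with age contributing little. She should calculate it from the diet-by-fasting interaction on log expression, give a confidence interval and state the ages. A twofold change could reasonably be attributed to diet, while one of around 20% would need concurrent, age-matched chow mice to be convincing.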